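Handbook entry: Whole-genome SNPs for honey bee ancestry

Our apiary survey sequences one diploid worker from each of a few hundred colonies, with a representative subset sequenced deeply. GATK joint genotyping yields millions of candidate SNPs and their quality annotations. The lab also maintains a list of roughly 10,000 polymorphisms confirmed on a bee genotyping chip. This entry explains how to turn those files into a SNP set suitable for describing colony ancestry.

Chip genotypes come from probe hybridization, whereas sequencing annotations come from aligned reads. A real polymorphism beside a repeat can therefore work on the chip and look terrible in our VCF. Variant quality score recalibration (VQSR) sees only the latter measurement.

1. Copy the chip-site records out of the raw joint calls with annotations intact. These show how each marker behaved in our bees.
2. Delete from that copy every marker meeting any of these conditions: QD < 2, FS > 60, MQ < 40 or SOR > 3. This step matters most, because poor examples teach the model to accept artifacts. Plot the annotations to check the limits, and count what is left.
3. Assign this reduced set to both training and truth in VariantRecalibrator. The cutoff falls until the requested share of truth sites passes, so bad truth sites admit noise however clean the training set is.
4. Set the prior to 13. Priors follow Q = −10 log10(1 − p), so this represents about 95% confidence.
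5. Supply the raw callset as input, since only the resource needs cleaning. Begin with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, and apply the 99.9% tranche.
6. Make two comparison sets, one by ordinary hard filtering and one by VQSR with every chip marker. Remove SNPs shared by all three so that differences show.
7. Build a reference from the deeply sequenced workers, whose genotypes are more certain. Keep hard-filtered SNPs with complete calls and a minor allele count of at least two. Omit the 20% heterozygosity ceiling used for inbred lines, because these bees are outbred.
8. Compare principal component clusters and linkage disequilibrium decay with the reference. Smeared clusters or quicker decay suggest false calls, so try a tighter tranche.

Always run these checks, although they are indirect, because support for the procedure is narrow and comes from plants. Plain hard filtering remains sensible for extremely divergent populations or without trusted markers.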